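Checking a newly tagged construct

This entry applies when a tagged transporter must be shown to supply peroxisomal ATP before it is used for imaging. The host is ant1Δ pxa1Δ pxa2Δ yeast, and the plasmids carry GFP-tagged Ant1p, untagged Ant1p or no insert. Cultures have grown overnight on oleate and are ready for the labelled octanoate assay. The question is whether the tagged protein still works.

Ant1p is an adenine nucleotide carrier and does not transport acyl-CoA. Ethanol growth is needed for transporters such as ABCD2 and ABCD3, where oleoyl-CoA apparently competes with ATP, but that concern does not apply here.

1. Use the oleate cultures as they are, because oleate induces peroxisomes well and leaves Ant1p activity detectable.
2. Wash the cells and measure octanoate oxidation, since it depends on ATP entering the organelle.
3. Compare all three strains. A gain over empty vector resembling that of untagged Ant1p indicates that the tag is tolerated.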